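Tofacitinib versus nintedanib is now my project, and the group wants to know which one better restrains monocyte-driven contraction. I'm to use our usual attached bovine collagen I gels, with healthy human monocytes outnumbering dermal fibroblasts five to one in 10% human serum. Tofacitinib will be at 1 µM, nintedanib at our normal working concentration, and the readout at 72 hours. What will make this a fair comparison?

Dosing both at seeding looks fair, but it would handicap tofacitinib. These gels contract hard despite 1 µM given at seeding, while that same dose at 24 hours holds them back strongly. I could end up reporting a difference in scheduling as a difference between drugs.

I don't know which time suits nintedanib. I can't assume that waiting helps, because SB-505124, the TGF-β receptor inhibitor, is effective at seeding and ineffective a day later.

So I need six core groups: vehicle, tofacitinib and nintedanib, each added at either 0 or 24 hours. I'll measure all of them at hour 72 and compare each drug with vehicle added at the same time. I also need viability for every group, and evidence of phospho-STAT3 suppression before I call any tofacitinib result a true negative.

Could I just dose twice? Perhaps the early dose wears off, but that is only a guess, and two doses haven't been shown to equal waiting.

I'll run all six groups and report both times, with the 24-hour addition as my primary tofacitinib condition.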